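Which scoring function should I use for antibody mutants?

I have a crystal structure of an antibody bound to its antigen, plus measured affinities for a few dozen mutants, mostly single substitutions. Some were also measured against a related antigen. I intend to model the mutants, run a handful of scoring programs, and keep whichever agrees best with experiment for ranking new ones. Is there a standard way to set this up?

Best answer: Add a second modeling program. As written, your comparison finds the best score for one builder's output, and you could throw away a score that works well on another's. FoldX, for instance, can look nearly useless or about twice as well correlated depending on who built the coordinates.

It is tempting to think that a crystal template and some cleanup make the builder irrelevant. However, minimization only settles a structure locally, side-chain repair doesn't move the backbone, and averaging can't cancel a mistake present in every model.

Here is how I would run it:

1. Put some mutants aside for a final test.
2. Make roughly 20 models of every mutant and the parent with Rosetta, and again with something else, such as Modeller. Start from the same template and minimize identically afterward.
3. Feed both sets to several quick scores, keeping whatever preparation each expects. Take the mean for each mutant and correlate it with ΔG = RT ln Kd.
4. Graph that correlation against how many models you averaged, resampling models for error bars. Ten often get you most of the way, but go past twenty if it keeps rising. Check pairwise heavy-atom RMSD too, to see whether a builder is giving you near copies.
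5. Look at your two antigens individually before combining them. A builder can shift the scores for one antigen enough to flip the overall correlation.
6. Find out what your assay allows. Add independent Gaussian experimental error to two copies of your ΔG values, correlate them, and repeat many times.
7. Bootstrap over mutants to compare builder–score combinations, then try your favorite on the untouched set. The best of many usually looks better than it is.

The evidence for the builder effect is slim and its cause is unsettled, so trust your own result. Still, try this before expensive simulations. Afterward, test plenty of diverse candidates, and consider docking any that might bind in a new orientation.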